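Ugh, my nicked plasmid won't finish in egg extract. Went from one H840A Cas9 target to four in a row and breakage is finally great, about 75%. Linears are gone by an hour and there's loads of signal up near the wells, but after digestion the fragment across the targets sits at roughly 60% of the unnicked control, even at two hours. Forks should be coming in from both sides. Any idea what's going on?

My bet is that the extra targets are blocking repair, probably because Cas9 stays on the broken ends. Collapse breaks only one daughter, so if 75% of plasmids break, the intact daughters alone give about 62% of control. You may have almost no completed repair. Linears can disappear into that material near the wells without synthesis finishing across the targets.

Go back to one target. Breakage will be lower and noisy, so plan about six replicates and test against a no-repair baseline of 1 − f/2, where f is the fraction broken. If any nick will do, alternate five same-strand Nb.BsmI sites with six tet operators. Nick, gel-purify, prebind TetR for an hour and add it to the extract to prevent ligation. This gives high breakage and efficient completion, so it also makes a good positive control. Count slightly shortened fragments, since repair often deletes repeats.

Other possibilities are end joining into multimers, or misalignment between targets if they're identical, giving junctions of the wrong size. Four bound Cas9s may also hold up the converging fork, leaving the region unreplicated. Unresolved recombination is less likely with converging forks.

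To tell these apart, treat your two-hour sample thoroughly with SDS and proteinase K, then extract with phenol/chloroform, since spin columns lose large products. Run it uncut, cut once opposite the targets, and with your usual digest. Normalize to a distant backbone fragment, since the deficit disappears if you simply have less replication. Multimers should collapse to roughly unit length, with faulty junctions giving a ladder or smear around the target fragment. Material that stays slow is probably branched, and a 2D gel will help separate recombination intermediates from stalled forks.

If you repeat the four-target reaction, titrate Cas9 down or remove free protein by gel filtration, though neither clears bound Cas9. Sample out to four hours, and include dead Cas9 and a nickase reaction with BRC4 peptide to inhibit RAD51. If BRC4 removes the well signal, it's recombination. If it doesn't and you see multimers, try MRE11 depletion or a DNA-PK inhibitor. If dead Cas9 reproduces the deficit, you have a roadblock. D10A is another option, since H840A can make some outright double-strand breaks, but it may obstruct repair too.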